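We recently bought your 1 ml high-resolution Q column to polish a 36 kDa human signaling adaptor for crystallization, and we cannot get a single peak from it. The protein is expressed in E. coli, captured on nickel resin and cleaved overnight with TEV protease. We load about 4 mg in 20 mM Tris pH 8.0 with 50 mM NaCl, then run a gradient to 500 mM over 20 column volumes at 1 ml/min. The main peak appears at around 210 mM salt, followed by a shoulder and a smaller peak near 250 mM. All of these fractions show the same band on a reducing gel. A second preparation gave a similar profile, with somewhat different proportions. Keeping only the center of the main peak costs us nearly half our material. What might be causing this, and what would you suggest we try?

The column is most likely resolving real forms of your protein that look identical on a reducing gel. As you list no reducing agent, I would first suspect disulfide-linked or other oligomers, which tend to elute later. Next come charge variants from deamidation, favored by long incubations at pH 8, or from clipping of a few terminal residues.

Dilute the main and late fractions fivefold with salt-free buffer and rerun them separately. If each keeps its position, they are stable species. If each regenerates the pattern, they interconvert and can probably be pooled. Also compare them by nonreducing gel, gel filtration and intact mass.

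For disulfides, reduce with 5 mM DTT before loading and keep 1 mM TCEP throughout. For noncovalent oligomers, finish with gel filtration. For deamidation, cleave for less time at 4 °C and pH 7 to 7.5. It adds only 1 Da, so confirmation needs peptide mapping. For clipping, add protease inhibitors at lysis and consider trimming disordered ends. Phosphorylation in E. coli is less likely, but would also delay elution. If the late fractions are heavier in steps of 80 Da, see whether lambda phosphatase treatment before loading merges the peaks.

To recover more of the main peak, try 150 to 300 mM NaCl over 30 to 40 column volumes, loading 2 mg and collecting 0.25 ml fractions. Meanwhile, set up crystallization trials with the peak center you already have, and screen the later material separately, as it may crystallize too.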